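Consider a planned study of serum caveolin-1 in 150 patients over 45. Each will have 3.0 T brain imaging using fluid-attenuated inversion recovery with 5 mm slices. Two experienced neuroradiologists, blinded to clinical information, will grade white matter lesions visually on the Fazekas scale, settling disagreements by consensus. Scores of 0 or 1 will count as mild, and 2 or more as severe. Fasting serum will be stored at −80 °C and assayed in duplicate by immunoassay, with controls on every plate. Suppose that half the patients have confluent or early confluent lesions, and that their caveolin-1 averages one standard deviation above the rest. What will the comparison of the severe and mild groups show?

The first step is to match the lesions to the scale. For deep white matter, Fazekas grade 2 denotes early confluence and grade 3 denotes large confluent areas. The planned cut therefore separates the patients as supposed, giving about 75 per group. The standard error of their difference is about 0.16 standard deviations, so a true gap of one standard deviation is roughly six standard errors.

Visual grading could blur this separation, especially between grades 1 and 2, and 5 mm slices can make neighbouring spots appear merged. However, the readers are blinded, so their errors should be largely unrelated to caveolin-1 and would shrink the difference. If 10% of each group were misassigned, the gap would fall to 0.8 standard deviations, and with 20% it would still be 0.6. About a third would need to be misassigned before the expected result became borderline. That is implausible for two experienced readers agreeing on a two-way classification at 3.0 T.

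Assay noise also dilutes the standardised difference, but only slightly. Even an analytical standard deviation one third as large as the biological spread would reduce it by about 5%, and duplicates with plate controls make much larger errors unlikely.

The severe group should therefore show clearly higher serum caveolin-1, by roughly 0.8 to 1 standard deviation, with a 95% confidence interval of about 0.3 on either side and probably p below 0.001. Individual values will overlap considerably, and the result will establish an association with lesion severity without showing causation.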